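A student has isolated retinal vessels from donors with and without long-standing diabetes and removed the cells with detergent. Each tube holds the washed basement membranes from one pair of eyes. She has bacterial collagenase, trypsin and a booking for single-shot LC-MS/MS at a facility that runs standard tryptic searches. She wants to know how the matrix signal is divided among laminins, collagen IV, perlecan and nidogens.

**Question 1. How should she get from membranes to percentages?**

She should suspend each sample in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL and incubate for 24 hours at 37°C. Reduction, alkylation and overnight trypsin digestion follow. Because neither enzyme dissolves the membranes alone, she must verify by centrifugation and microscopy that no solid remains.

She then desalts the entire digest, injects 2 µg in triplicate and searches with trypsin specificity. Each percentage is 100 × the protein's peptide peak area / total matrix protein area. Cellular contaminants are excluded because they vary widely. Her report should give both chains and family totals.

**Question 2. Where should she expect collagen IV to rank?**

It should be near the top, with roughly 13–21% of matrix area. Laminins together may exceed it, at a fifth to a quarter, while perlecan should contribute a twentieth to a tenth and nidogen 1 only a few percent.

The tempting answer puts collagen IV beside nidogen, because collagenase cuts its helix into pieces that the search misses. That answer is about three- to fivefold too low. A protein can have poor sequence coverage and still have a large peak area. The likely, though untested, explanation is that its abundant NC1 domains survive collagenase and give intense tryptic peptides.

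**Question 3. How can she tell whether her profile is believable?**

Collagen IV should be prominent, with α1 about twice α2, and laminin α5, β2 and γ1 should be broadly alike. Her replicates should set the tolerances. Weak collagen IV calls for examining solubilization and NC1 signals. Missing collagen IV α5 or scarce collagen I α2 does not prove unusual trimers.

These expectations rest on little evidence and apply to peak areas from whole retinal digests. Without absolute standards, she may still underestimate true collagen content.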